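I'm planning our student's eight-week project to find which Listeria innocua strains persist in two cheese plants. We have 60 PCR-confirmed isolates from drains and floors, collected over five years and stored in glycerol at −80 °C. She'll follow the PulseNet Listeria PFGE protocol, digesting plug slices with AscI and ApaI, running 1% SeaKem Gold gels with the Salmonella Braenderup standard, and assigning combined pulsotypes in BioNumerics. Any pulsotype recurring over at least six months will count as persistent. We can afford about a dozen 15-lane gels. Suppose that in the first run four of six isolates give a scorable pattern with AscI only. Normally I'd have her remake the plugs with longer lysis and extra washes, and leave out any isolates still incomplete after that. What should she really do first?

Poor lysis or residual proteinase K should generally spoil both digests, yet the same plugs give scorable AscI patterns. That also argues against degraded DNA. Dead ApaI or the wrong incubation temperature fits poorly if the other two isolates cut properly alongside them, although a marginal digest remains possible. Remaking plugs therefore targets an unlikely cause.

What worries me more is leaving isolates out, which is harmless only if failure is unrelated to strain. ApaI is blocked by certain cytosine methylation, and Listeria strains differ in their restriction and modification systems. If these four protect their ApaI sites, no washing will help, and their clonemates will probably fail too. She could finish with beautiful gels, having discarded the very lineage that persists. I haven't shown methylation, but the existing lanes offer a clue, since DNA stuck near the wells would fit resistance, and shared AscI patterns among the failures would suggest a lineage.

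She can test it directly by digesting a slice from each failed plug in the same tube as a slice from one that worked. If only the good slice cuts, the problem travels with the isolate, and with AscI cutting well, protected DNA becomes the leading explanation. If both cut, the first digest was at fault, and if neither does, I would suspect the reagent or an inhibitor.

That takes eight lanes. With three standards per gel, I have about 144 sample lanes and need 120, so I can afford this but not routine repeats.

I am fairly confident that new plugs would be wasted effort. She should first run those shared ApaI digests on the existing plugs. Every isolate stays in the persistence analysis on its AscI pattern, with reproducible ApaI resistance recorded as a trait and those matches reported as resting on one enzyme.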